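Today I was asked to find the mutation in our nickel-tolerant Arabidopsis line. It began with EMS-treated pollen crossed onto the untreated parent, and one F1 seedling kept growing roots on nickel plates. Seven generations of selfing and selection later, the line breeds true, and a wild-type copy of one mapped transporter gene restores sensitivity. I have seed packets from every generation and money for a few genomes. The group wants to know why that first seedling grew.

The rescue bothers me. It suggests a recessive loss of function, yet the first seedling was heterozygous. Perhaps it carried a second recessive mutation in the same pathway, and the pair gave tolerance. Once the transporter allele was homozygous, that partner could go. If its homozygotes set no seed and nothing maintains it, carriers make up 2/(2^n + 1) of fertile plants after n selfings, or under 2% by now. Selection and linkage would slow that loss.

So I will spend the money on the parent and pooled seedlings from the founder's own seed. I will keep heterozygous calls, even well below half the reads, and retain coding and splice changes in essential genes. Absence from today's line will disqualify nothing.

I will knock down each mapped candidate on nickel, treating negatives as inconclusive, and recreate the transporter allele. If one copy reproduces the founder's tolerance, I am done. Otherwise, I will compare many double and single heterozygotes at the original concentration, maintaining any lethal partner through genotyped carriers. The idea rests on slim evidence from worms, so those crosses must decide.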